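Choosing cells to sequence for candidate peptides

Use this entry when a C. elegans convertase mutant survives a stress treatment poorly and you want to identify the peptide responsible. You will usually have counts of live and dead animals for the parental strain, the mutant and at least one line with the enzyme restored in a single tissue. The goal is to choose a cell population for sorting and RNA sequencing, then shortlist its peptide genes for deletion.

1. Hold the sequencing order until several tissues have been tested. Convertases sometimes rescue from cells that make no detectable substrate, possibly after secretion, so sequencing the rescuing tissue could miss your peptide entirely.

2. Restore the enzyme in candidate neurons, intestine and a tissue that normally lacks it. Include non-transgenic siblings, since any of these tissues might work.

3. Divide the drop in mortality produced by each transgene by the mortality gap between mutant and parent. This gives fractional rescue. Check expression too, because dose can change the ranking.

4. Judge the pattern afresh for your stress. Intestine can match or beat neurons for insulin-dependent dauer formation, but evidence is sparse and laboratories differ for reasons unknown. Oxidant survival can be restored from peptide-producing neurons while intestine does nothing.

5. Above all, remove the native enzyme tissue by tissue, and confirm with single-copy rescue. This identifies the source the animal normally relies on.

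6. If removal and restricted rescue point to the same cells, sequence those first. If distant tissues rescue, include peptide genes expressed elsewhere, then test whether deleting each candidate abolishes rescue.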